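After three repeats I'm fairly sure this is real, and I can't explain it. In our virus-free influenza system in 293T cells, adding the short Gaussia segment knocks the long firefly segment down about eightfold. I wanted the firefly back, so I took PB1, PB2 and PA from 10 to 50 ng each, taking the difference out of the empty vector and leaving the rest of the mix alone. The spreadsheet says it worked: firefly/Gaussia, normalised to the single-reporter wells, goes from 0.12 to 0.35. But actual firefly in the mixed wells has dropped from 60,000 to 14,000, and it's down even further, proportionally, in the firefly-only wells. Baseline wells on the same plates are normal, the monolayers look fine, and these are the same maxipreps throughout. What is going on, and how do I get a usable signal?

Raising polymerase without NP can lower output, especially from the long segment, and the ratio improved largely because your firefly-only reference collapsed. To get firefly back, keep PB1, PB2 and PA at 50 ng each and raise NP fivefold too, restoring your original proportions.

There are three plausible reasons for the inhibition:

1. NP has become limiting, my best bet, though the mechanism is unproven. Enough NP at baseline may be too little for five times the polymerase, and long templates probably depend on it most.
2. Extra PA is suppressing plasmid expression through PA-X shutoff, which can leave monolayers looking healthy. Keeping PA at 10 ng should help.
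3. The extra 120 ng of expression plasmid is competing for the cells' expression capacity, especially if your filler is promoterless. Lower doses are the fix.

To separate them, run firefly-only, Gaussia-only and mixed wells with baseline, extra NP alone, 50 ng each, 50 ng each plus two to five times the NP, and each subunit raised alone. Add 120 ng of an unrelated expression plasmid to another baseline set, and keep total DNA equal throughout. Rescue by NP supports the first, even if NP does nothing at baseline. A drop with PA alone supports the second, and a drop with the unrelated plasmid the third.

Judge by raw counts against a no-PB1 control, and call it rescue only if firefly in the mixed wells beats baseline. Counts needn't rise as much as the ratio.

If that fails, go back to 10 ng each and cut the Gaussia plasmid instead. Try threefold, tenfold and thirtyfold less, topping up with empty vector. Gaussia is bright enough to spare it. If you need equal segment inputs, your original 60,000 is usable provided it's well above background.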